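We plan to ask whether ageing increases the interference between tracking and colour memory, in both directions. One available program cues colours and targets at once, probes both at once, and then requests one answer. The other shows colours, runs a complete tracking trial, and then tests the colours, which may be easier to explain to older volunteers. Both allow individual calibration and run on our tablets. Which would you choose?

The difference that matters is whether one task encloses the other. An enclosing arrangement invites people to rank the tasks, and each score then reflects that ranking as well as their capacity. If everyone defends the same task, groups can look alike on it despite having quite different limits.

In your second program, the colours have to last through all of the tracking. This tends to depress memory while leaving tracking apparently intact, probably because the dots get priority. I can't say whether older people would do this more or less than younger ones. But you might find little tracking cost at either age, and conclude that ageing spares something you never properly tested.

Take the first program. Embedding tracking in the memory delay can shift the cost onto memory even after calibration, whereas a common start and finish gives both costs a chance to appear. Make sure that the question is selected randomly and revealed only once both probes are visible. About 1.2 seconds is a reasonable starting point for joint encoding, but pilot whether it suffices for your older group. Calibrate each person to about 70% on each task, expecting practice to bring that near 75%, and compare the two costs separately across ages.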